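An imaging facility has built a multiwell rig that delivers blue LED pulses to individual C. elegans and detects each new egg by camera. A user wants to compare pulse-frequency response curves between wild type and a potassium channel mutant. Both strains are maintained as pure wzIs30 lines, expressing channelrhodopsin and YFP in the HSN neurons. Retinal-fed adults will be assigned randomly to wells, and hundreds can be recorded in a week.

**1. Would a lower mutant plateau demonstrate weaker HSN signaling?**

It would not. A double dose of wzIs30 impairs HSN development in some individuals, and the mutant could be affected more often than wild type. Its average curve could then flatten for anatomical reasons. Randomized wells and large samples cannot remove a bias that travels with genotype.

**2. How should worms be prepared for the rig?**

Load heterozygotes, which usually combine normal anatomy with a good light response. Mate mutant males homozygous for wzIs30 to mutant hermaphrodites that differ only in lacking it, and make the equivalent wild-type cross. Choose fluorescent late L4 daughters, since paternal YFP rules out selfing. Provide all-trans retinal for 24 hours, with no-retinal controls. Remake the crosses for every run so that homozygotes do not return.

**3. What does the egg camera miss?**

It cannot show neuronal structure. The damage has only been described qualitatively, so check HSN cell bodies, processes and vulval synapses under a fluorescence microscope in both genotypes. If mutant heterozygotes remain abnormal, their curve cannot be read as signaling alone.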